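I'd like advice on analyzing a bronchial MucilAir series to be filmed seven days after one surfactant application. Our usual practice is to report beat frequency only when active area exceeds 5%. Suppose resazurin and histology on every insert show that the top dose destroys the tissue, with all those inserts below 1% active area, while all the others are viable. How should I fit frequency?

Trouble arises when surfactant-killed tissue still shows enough motion to pass the area threshold, letting its frequency count as normal function. In the case you describe, every destroyed insert falls below 5%, so your usual check already removes them and no further exclusion rule is needed.

Report the top dose as destructive, with frequency not measurable. Retain any low areas from viable inserts in the area results, since they reflect impaired cilia. Then fit frequency from the inserts above 5%, just as you normally would.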